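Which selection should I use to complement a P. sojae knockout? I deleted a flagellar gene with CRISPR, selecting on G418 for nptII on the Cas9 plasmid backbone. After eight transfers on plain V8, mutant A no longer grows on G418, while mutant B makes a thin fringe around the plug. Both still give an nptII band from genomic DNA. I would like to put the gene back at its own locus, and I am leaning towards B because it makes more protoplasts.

You can probably use G418 again, but with A. That fringe suggests B is only partly silenced, and such lines give lots of colonies without taking up anything. Extra protoplasts will not make up for that.

Don't worry about the genomic band. You might expect the old copy to wake up or shut down the incoming one, but a completely silent recipient can stay sensitive and still yield real transformants. This rests on very few lines, so make A pass three checks:

1. It shows no growth at 50 μg/ml G418, plated alongside wild type and a resistant line.
2. RT-PCR detects actin but no nptII, while the resistant line gives both.
3. Its protoplasts, without plasmid, recover well on drug-free medium and give zero colonies on G418.

If it fails, subculture further and retest, or switch to oxathiapiprolin selection. If it passes, cotransform fresh nptII plasmid and a donor with synonymous guide-site changes, keeping the same dose. Genotype single-zoospore isolates, then confirm expression when the flagellar gene is normally active before scoring swimming.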